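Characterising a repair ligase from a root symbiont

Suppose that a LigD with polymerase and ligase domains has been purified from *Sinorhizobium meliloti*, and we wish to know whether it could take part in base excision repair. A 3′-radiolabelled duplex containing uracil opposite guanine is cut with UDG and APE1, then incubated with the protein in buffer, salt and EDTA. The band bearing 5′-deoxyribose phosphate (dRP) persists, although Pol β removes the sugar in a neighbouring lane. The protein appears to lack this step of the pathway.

The telling detail is the missing nucleotide beside the dRP, which nothing in this mixture can replace. Pol β works directly at such a gap. *Bacillus subtilis* LigD releases dRP detectably only after filling it, apparently because the upstream 3′ end must abut the downstream duplex. Thus a reaction with metal-independent chemistry can depend on an earlier step that needs metal and nucleotide. The evidence is limited to endpoint gels with one enzyme, so a new homologue should be tested on both gapped and filled DNA.

First, repeat the gapped assay with about 0.6 mM MnCl₂ and no excess EDTA. Compare no nucleotide, 10 µM dCTP and 10 µM CTP. The ribonucleotide favours sealing, while ddCTP is best avoided because insertion may be poor.

Second, construct a filled substrate from a template and two adjacent strands covering every template base. The downstream strand carries a 3′ label and one extra, unpaired, 5′-phosphorylated deoxyuridine, which UDG alone converts to a dangling dRP. Assay it without nucleotides, with and without MnCl₂.

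For both substrates, begin with 60 nM enzyme and 0.5–1 nM DNA for 30 minutes at 30°C. Stabilise with 100 mM fresh NaBH₄ on ice and separate by 20% urea-PAGE.

Third, calculate release as P/(P + S), where S is remaining dRP substrate and P sums the 5′-phosphate, adenylated and ligated products. All three count because ligases can purify already adenylated. Correct for spontaneous loss and uncut DNA using matched no-enzyme lanes.

Finally, confirm that sealed product resists alkali, since ligation directly onto dRP leaves a labile abasic site. Trap the enzyme–DNA adduct with borohydride on an active substrate, and check that removing the affinity tag shifts it.

Release only after filling, or on prefilled DNA, means that the original result was a false negative.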